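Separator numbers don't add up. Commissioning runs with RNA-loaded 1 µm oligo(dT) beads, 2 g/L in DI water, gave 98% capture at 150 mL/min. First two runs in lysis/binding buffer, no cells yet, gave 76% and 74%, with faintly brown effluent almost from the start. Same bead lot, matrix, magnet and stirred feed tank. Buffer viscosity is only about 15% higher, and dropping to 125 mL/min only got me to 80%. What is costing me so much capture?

Most likely the beads were clumped in water and are now single. RNA-loaded oligo(dT) beads can clump within minutes in DI water despite vigorous stirring, probably linked by their RNA. If your buffer contains SDS, that probably keeps them apart despite the high salt. Clumps are much easier to capture than single 1 µm beads, so commissioning would have flattered the separator. Viscosity alone should only take you to about 97%, and 125 mL/min more than compensated for it.

The other good candidate is air. Stirred detergent foams, and bubbles lodged in the matrix create channels that leak beads from the start.

Compare both feeds under a microscope, sampled before the magnet after ten minutes of stirring. Clumps in water and singles in buffer support dispersion. If they look alike, slow the stirrer until there is no vortex, prime upward with degassed buffer and rerun. Also stand some effluent on a hand magnet. If it stays brown, suspect fines or leached iron and check buffer compatibility with the supplier.

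If it is dispersion, design for single beads, which need a much lower flow. Your buffer results fit the escaping fraction falling exponentially with residence time, which predicts about 94% capture at 75 mL/min and 98% at 50. That is a long extrapolation, so test both.

Should that be too slow, add finer or deeper matrix, or recirculate the effluent. Set your final flow in real lysate, which will be more viscous again, and save the brown effluent, since it holds a quarter of your beads.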